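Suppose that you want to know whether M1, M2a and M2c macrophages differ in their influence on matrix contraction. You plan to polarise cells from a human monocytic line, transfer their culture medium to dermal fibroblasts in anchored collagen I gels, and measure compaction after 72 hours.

Collect medium twice: after the first 24 hours of polarisation, and again 24 hours after washout. In at least one monocytic line, early medium separates the subsets while late medium shows no clear differences, so late medium alone cannot establish equivalence. Because LPS plus IFN-γ itself alters compaction, compare both collections with plain medium and each subset's agents, incubated without cells for 24 hours. Match serum throughout. If late medium separates the subsets, use it. If only early medium does, beyond the agents' effects, measure its secreted factors and test them as an agent-free cocktail.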